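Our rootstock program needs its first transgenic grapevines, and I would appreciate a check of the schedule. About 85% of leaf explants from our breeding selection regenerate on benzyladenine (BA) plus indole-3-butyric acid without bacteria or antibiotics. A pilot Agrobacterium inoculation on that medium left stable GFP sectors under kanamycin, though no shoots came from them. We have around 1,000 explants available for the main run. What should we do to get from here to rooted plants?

Your 85% describes untransformed tissue and may greatly overstate recovery under selection. Make the main run a comparison of media that changes the auxin itself, since adjusting the existing one may achieve nothing.

1. Prepare 2.5 mg/L BA with indole-3-acetic acid (IAA) at 0.3, 0.4 and 0.5 mg/L. Also pair 0.4 mg/L IAA with 2.0 and 3.0 mg/L BA. The neighbors matter because the apparent optimum, 2.5 with 0.4, is weakly established in just one cultivar.
2. Assign 180 explants to each and 100 to your original recipe, across plates and infection days. Hold those assignments from preculture through shoot formation.
3. Inoculate at OD600 0.8, co-cultivate for 72 hours and wash with timentin. Subculture fortnightly on 50 mg/L kanamycin and 150 mg/L timentin.
4. Allow two dark weeks and about four light weeks. Judge media by independent GFP-positive shoots per inoculated explant.
5. Elongate stunted buds on the explant for about five weeks in darkness, then root under selection with 0.05 mg/L naphthaleneacetic acid.

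Be prepared to lose most shoots. Verify survivors with transgene PCR, negative vir PCR and Southern blots.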